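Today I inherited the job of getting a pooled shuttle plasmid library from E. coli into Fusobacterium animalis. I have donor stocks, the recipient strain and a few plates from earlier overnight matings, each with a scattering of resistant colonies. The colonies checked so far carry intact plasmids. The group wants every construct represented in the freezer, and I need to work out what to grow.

Each independent colony begins with a rare event in which a recipient takes up a plasmid and keeps it. Without treatment, that happens to only one cell in ten million to a hundred million, so sparse plates are what I should expect. Simply repeating the same mating would leave holes in the collection.

For k evenly pooled constructs, I need about k × ln(20k) events to be 95% sure of catching them all. I will divide that by our efficiency to get the recipient count, then grow extra, since pools are uneven and some colonies are siblings.

I can also make the event less rare. My instinct is heat shock, but ethanol is the better bet in this species, worth perhaps a factor of four. The recipients alone will get 12% by volume for 15 minutes, followed by a wash before mixing.

That advice has little evidence behind it, so I will first run ethanol, heated and untreated portions from several cultures, with viable counts on both sides of treatment. Total transconjugants will decide the matter. If ethanol kills too many cells, I will lower the dose.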